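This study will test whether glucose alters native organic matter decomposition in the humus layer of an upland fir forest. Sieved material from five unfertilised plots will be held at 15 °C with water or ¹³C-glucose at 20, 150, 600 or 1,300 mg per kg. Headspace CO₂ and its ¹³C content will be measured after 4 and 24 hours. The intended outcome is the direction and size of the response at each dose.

Two endpoints will be interpreted jointly: native respiration and gross nitrogen mineralisation. Glucose can suppress the first while raising the second severalfold, because microbes may change energy source yet keep degrading humus for nitrogen.

Native respiration equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), where A denotes atom% ¹³C.

For pool dilution, three moisture-matched jars per gas jar will receive the same treatment plus well-mixed ¹⁵NH₄Cl (3 mg N/kg, 99 atom%). Extraction in 1 M KCl at 0, 4 and 24 hours, followed by MgO diffusion, will yield ammonium-N (M) and its ¹⁵N atom% excess (E). Mineralisation during interval t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), becoming (M/t) × ln(E₀/Eₜ) for constant M. A top-dose pilot will check that ammonium remains measurable, and rates will be compared between intervals.

Each endpoint will be reported as its difference from water controls. Agreement will strengthen a directional conclusion. Falling respiration with rising mineralisation will be classed as decoupling, which suggests faster decomposition without proving it. Prior evidence is narrow, and we will not extrapolate to nitrogen-rich soils or long-term carbon stocks.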